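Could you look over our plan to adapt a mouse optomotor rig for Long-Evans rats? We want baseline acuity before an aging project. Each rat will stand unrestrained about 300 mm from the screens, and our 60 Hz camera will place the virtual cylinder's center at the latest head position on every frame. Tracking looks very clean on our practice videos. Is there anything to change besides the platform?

Yes, make the cylinder follow more slowly. In mice, fast recentering can act like a looming stimulus: stripes expand on one side, the animal recoils, and its recoil moves the cylinder again. Clean tracking does not prevent this. The evidence is informal and comes from mice, so check how your rats behave.

Start by using the average of the latest 40 head positions as the center, about 0.7 seconds on your camera. Preload the buffer with the first valid position. Keep grating rotation and the head angles you score out of this filter.

Then put live rats in the rig, since practice videos cannot respond to the screens. Plot head and center positions together and look for recoils that both follow and produce cylinder shifts. Widen the window gradually until none of these chains remain, and use that value at every age.

The cost is modest. A 15 mm offset at 300 mm alters spatial frequency by up to about 5%, and only until the rat settles. Repeat the behavioral check after software, frame rate or latency changes.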